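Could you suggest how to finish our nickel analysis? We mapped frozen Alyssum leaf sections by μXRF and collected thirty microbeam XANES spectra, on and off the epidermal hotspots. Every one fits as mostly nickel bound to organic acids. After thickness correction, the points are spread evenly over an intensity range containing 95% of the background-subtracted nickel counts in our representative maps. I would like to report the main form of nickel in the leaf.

The usual approach reads agreement on and off hotspots as uniform binding, which fails when only enriched spots give usable spectra and much of the metal lies in unmeasured dilute tissue. Your points, however, span the concentrations holding 95% of the nickel, so the remainder could shift a species fraction by five percentage points at most. Go ahead as usual. Fit the spectra with common standards and one energy calibration, give the fractions with their uncertainties, and report that the leaf's nickel is mainly bound to organic acids.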